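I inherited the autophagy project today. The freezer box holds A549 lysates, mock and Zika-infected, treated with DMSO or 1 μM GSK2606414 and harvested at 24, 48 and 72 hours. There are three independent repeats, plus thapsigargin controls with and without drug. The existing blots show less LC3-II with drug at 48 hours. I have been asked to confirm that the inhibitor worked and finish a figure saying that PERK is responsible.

Losing the slow PERK band will tell me that the inhibitor worked, but the figure also claims selectivity. At 48 hours I can't assume that. In this system the compound tends to pull phospho-IRE1α partway down from day two onward, after sparing it on day one. That rests on little replication, so I need my own blots.

I'll run the whole box for PERK, phospho-IRE1α, total IRE1α and actin. For each harvest I'll take R as phospho over total, calculate percent inhibition as 100 × (1 − R with drug / R with DMSO), and test log R paired by repeat. I'll graph total IRE1α too, in case its loss props up the ratio.

Could ATF4 and an XBP1 splicing assay save me the work? No, both will probably have faded by 48 hours even in DMSO, with the sensors still phosphorylated.

If IRE1α is down, I'll titrate at 48 hours, without expecting a clean window. I should order PERK siRNA now. Without a selective dose, my legend will say that both sensors were affected, and attribution will wait for the knockdown.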